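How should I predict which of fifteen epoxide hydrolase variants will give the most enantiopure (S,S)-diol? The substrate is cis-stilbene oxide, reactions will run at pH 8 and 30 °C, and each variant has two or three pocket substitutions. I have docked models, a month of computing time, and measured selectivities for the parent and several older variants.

Your models show the starting arrangement, while your question concerns what happens afterward. Things that look equally sound at the outset can fare very differently under later demands. Surfactant-coated RNA delivery complexes, for example, can have normal size and charge in buffer and still fail to enter cells.

The equivalent trap for you is counting near-attack conformations in molecular dynamics. Both reacting carbons carry phenyl rings, whose collisions and orbital overlap apparently matter only once the bond is forming. For this kind of substrate, counts pick the major enantiomer at about chance, however long you sample, and could make you drop a winner.

Compare the two transition states directly. Cut clusters of 300–350 atoms, including substrate, water, catalytic residues and pocket lining. Optimize with B3LYP-D3(BJ)/6-31G(d,p), then add zero-point and SMD solvation corrections (dielectric constant 4) to 6-311+G(2d,2p) single-point energies. The method's track record is short, so start with known variants of both preferences and let their errors define a tie. Then favor variants whose (S,S) transition state lies well below its rival.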